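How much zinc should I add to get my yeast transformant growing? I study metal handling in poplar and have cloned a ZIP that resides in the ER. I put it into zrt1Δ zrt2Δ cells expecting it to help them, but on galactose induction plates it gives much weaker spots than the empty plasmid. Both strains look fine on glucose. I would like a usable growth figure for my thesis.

Try taking zinc away first. An ER ZIP releases zinc into the cytosol, apparently sometimes enough to slow even this mutant. If extra zinc worsens growth, you cannot tell transport from two unrelated stresses. Spot both strains on galactose with and without 20 µM TPEN, a chelator that enters cells, and use less if the control suffers. Your poplar strain must itself improve, so a smaller gap is insufficient. Such rescue is consistent with zinc transport into the cytosol. The precedent is thin and TPEN binds other metals, so confirm with zinc add-back.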